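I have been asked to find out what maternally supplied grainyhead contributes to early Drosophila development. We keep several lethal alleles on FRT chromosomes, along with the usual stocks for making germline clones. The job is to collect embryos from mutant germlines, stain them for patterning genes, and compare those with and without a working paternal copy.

My reflex would be ovoD selection, but the common 2R ovoD chromosome is lethal over grh, probably through an insertion in that gene. I would have no mothers. Instead, I will heat-shock hsFLP larvae carrying FRT grh over a matching FRT ubi-GFP, mate the resulting virgins to males lacking GFP, and pick nonfluorescent embryos before fixing. Those come from mutant clones.

I also cannot assume that stripeless embryos lack the paternal ftz-lacZ balancer, which may stay silent without maternal grh. Unless about half stain, I need another validated marker.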